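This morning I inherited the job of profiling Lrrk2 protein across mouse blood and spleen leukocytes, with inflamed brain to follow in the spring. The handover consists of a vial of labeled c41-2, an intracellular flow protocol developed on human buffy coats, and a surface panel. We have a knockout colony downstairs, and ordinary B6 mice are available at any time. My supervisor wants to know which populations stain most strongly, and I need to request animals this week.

I am tempted to use B6 against knockouts, but this protocol has only proved itself on human cells. Cultured mouse macrophages carry about a fifth as much protein, so I could see nothing whichever clone I buy.

I will request the wild-type Lrrk2 BAC transgenics, JAX 012466, whose extra copies use the native promoter and bring macrophages near human levels. My readout will be transgenic minus knockout median for each population, labeled as overexpression. The evidence is modest, so I will try spleen first, adding noncarrier littermates to see whether native protein registers.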